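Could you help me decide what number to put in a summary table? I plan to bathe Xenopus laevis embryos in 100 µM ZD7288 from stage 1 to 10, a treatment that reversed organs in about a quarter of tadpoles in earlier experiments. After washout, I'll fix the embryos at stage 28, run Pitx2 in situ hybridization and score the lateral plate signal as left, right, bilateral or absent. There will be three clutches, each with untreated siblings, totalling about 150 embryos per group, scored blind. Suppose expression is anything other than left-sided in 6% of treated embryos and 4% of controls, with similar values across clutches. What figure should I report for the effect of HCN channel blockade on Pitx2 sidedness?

Pitx2 is switched on in the left lateral plate mesoderm downstream of Nodal and is readily detected at stage 28. In situ hybridization therefore records which side received that signal, well before the organs loop. Because the untreated siblings show the background rate of abnormal patterns, the drug's effect is the difference between the groups.

Your counts would be about 9 of 150 treated embryos and 6 of 150 controls. That is a difference of 2 percentage points, with a rough 95% confidence interval of −3 to +7 points. Three extra embryos are well within sampling variation, so calling this a 50% relative increase would mislead.

You might expect a larger figure, given that about a quarter of tadpoles had reversed organs, but organ position and Pitx2 sidedness are separate measurements and need not agree. If each reversal arose from wrongly sided Pitx2, you would expect roughly 35 to 40 abnormal embryos, which blind scoring of three clutches would hardly miss. Provided the drug is as effective as before, this suggests that most reversals arise downstream of Pitx2 sidedness or through a parallel route.

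For the table, I would write: "Abnormal Pitx2 expression: ZD7288 6%, control 4%; difference +2 percentage points (95% CI approximately −3 to +7); no detectable effect." Give the actual counts for left, right, bilateral and absent expression alongside it.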